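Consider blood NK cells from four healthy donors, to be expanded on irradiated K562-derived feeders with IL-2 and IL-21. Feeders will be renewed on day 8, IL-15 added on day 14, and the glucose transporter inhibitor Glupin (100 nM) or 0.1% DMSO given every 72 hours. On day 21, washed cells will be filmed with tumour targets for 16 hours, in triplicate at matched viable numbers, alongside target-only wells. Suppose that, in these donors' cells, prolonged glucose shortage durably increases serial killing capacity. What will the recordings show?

The outcome depends on whether your schedule produces a prolonged glucose shortage. Cells could compensate by making more transporters, but Glupin inhibits both GLUT1 and GLUT3, the main routes in activated NK cells, and you replenish it every 72 hours. Escape would have to be early and nearly complete to prevent conditioning, and partial compensation is much more likely. Normal uptake on day 21 would not erase a durable change, and washing should restore uptake anyway.

Glupin may also slow expansion, or carry over and harm the targets. Matching viable numbers deals with the lower yield, while washing should dilute 100 nM far below an active concentration. Neither is likely to create a false difference in contact-dependent killing.

The recordings should therefore show more serial killing by the Glupin-treated cells than by each donor's DMSO controls. A larger fraction will kill several targets in succession, giving more kills per NK cell over the 16 hours, while the target-only wells should show just background death. The size of the gain will probably vary among donors and cannot be predicted from these details. Score successive kills by individually tracked cells, since total target death alone would not distinguish serial killing from more cells killing once.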